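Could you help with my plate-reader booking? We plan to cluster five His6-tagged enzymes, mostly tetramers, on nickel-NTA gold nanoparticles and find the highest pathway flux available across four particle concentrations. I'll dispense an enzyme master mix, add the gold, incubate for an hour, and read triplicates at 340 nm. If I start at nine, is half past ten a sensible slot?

Your timing depends on the moment when all five proteins encounter a surface that grips them. When attachment is much quicker than release, things tend to stay where they land, so one list of ingredients can yield different structures depending on how they are introduced.

Your tetramers can tie gold particles together, and a master mix does nothing to favor contact between consecutive enzymes. The whole titration could then understate the available flux, and close triplicates wouldn't warn you, since all would share the handicap.

With ZnS-coated particles, adding enzymes in reaction sequence can outperform premixing, and the opposite sequence can do worse than either, probably because different neighbors result. Reports from other groups are mixed, and your surface is different, so book a pilot first.

At one gold concentration, add the enzymes to the particles from first to last, with gentle mixing and 10 minutes after each. That takes 50 minutes. Alongside, alternate a fifth of the gold with each enzyme, leaving 10 minutes after every addition. This takes 100 minutes and can bring a further gain on quantum dots. Include premixed and gold-free controls, all in triplicate at equal enzyme concentrations, and stagger the starts so that they share the final hour. Book noon, read without shaking, and schedule the titration around whichever assembly wins.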